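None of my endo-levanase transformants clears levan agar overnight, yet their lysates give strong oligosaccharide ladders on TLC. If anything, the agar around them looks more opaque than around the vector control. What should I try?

Keep those clones, because the extra opacity is probably your positive result. Partial digestion can make high-molecular-weight levan agar cloudier, and clearing seems to need more complete digestion. Your lysates show that the enzyme is active, so most likely it stays largely in the cytoplasm (assuming E. coli) and only a little reaches the agar overnight. Score both turbid and clear halos as candidate positives.

The appearance may vary with the enzyme and levan, so confirm it first. Cut plugs from the opaque zone, from distant agar and from beside the vector control, melt them at 100 °C and run 0.5 µL of each on TLC. A ladder only from the opaque zone means you can use that halo as your screen.

You can also put 10 to 20 µL of lysate into wells in the same agar, neat and diluted 1:10 and 1:100, beside vector lysate and boiled lysate. Incubate at your TLC reaction temperature and look after a few hours, overnight and at two days. A clear centre with a turbid border from neat lysate, and only haze from dilute lysate, would support partial digestion.

If the halos are too faint to score, check that the plates contain inducer (0.1 to 0.5 mM IPTG for a lac or T7 system), grow patches overnight, and leave them another two to four days at 25 to 30 °C. For a faster result, make a replica, then lyse the colonies with chloroform vapour for 15 minutes in a fume hood, using glass dishes, and incubate again. A pelB or OmpA signal peptide is only worth adding if halos stay faint and you need to screen many live colonies.

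If the plugs show no ladder even around neat lysate, suspect the plate conditions. Growth on LB turns it alkaline, so try a thin overlay of 0.5 to 1% levan in agarose buffered at the pH of your TLC reaction. Flooding a spare plate with ethanol can sharpen faint zones by precipitating intact levan. For a modest number of clones, you can simply screen lysates by DNS in a 96-well plate against a vector blank.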